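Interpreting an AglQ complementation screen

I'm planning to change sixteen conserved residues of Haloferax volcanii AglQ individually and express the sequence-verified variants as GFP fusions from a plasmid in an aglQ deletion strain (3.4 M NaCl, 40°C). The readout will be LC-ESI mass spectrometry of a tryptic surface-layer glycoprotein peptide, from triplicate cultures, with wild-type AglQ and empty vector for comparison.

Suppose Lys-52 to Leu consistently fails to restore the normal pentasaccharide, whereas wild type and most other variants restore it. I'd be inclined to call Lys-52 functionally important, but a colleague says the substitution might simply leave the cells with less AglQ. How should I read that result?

I first ask how much AglQ would have to disappear to give this result. Plasmid expression probably supplies more enzyme than the cells need, and modified surface-layer protein accumulates during growth. A modest drop, roughly twofold or threefold, should therefore still leave detectable pentasaccharide. A profile resembling empty vector would probably require near-complete loss of the protein.

Could one substitution do that? It could if Lys-52 makes an essential folding contact, and tolerance at other positions doesn't exclude this. However, lysines usually sit near the surface, and halophilic proteins tend to have few of them, so a conserved one makes me suspect a specific binding or catalytic role. Wild-type rescue also shows that the fusion and expression system work. I think severe depletion is the less likely explanation.

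I would read Lys-52 as important for AglQ function, most likely through an effect on activity, without yet calling it catalytic. The tag makes your colleague's point easy to settle with an anti-GFP blot of the same cultures, comparing full-length soluble fusion across variants. If K52L is at least as abundant as a variant that rescues, low abundance is ruled out. If it is nearly absent, I would restrict the claim to a role in producing stable protein.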